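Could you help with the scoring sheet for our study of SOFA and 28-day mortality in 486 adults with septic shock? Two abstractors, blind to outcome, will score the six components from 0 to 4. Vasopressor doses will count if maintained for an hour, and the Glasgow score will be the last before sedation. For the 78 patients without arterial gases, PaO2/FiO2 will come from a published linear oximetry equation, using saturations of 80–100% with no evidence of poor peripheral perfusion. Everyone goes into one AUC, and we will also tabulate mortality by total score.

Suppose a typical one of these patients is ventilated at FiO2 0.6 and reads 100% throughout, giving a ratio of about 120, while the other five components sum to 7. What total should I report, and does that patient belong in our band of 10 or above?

Let's put the arithmetic up first. A saturation of 100 divided by 0.6 is about 167, which the equation turns into a ratio near 120. With ventilation, that earns 3 respiratory points and a total of 10. Now we run it backwards: 120 times 0.6 implies a PaO2 of 72 mmHg. At that tension we would expect a saturation around 94%, well short of a steady 100%.

The trouble is that haemoglobin has run out of room. Above about 97%, saturation barely moves as PaO2 climbs. At this FiO2, a reading of 100% could mean anything from a little over 100 mmHg to roughly 350, yet the equation always returns 120. That number is set by the oxygen dial, and even healthy lungs would score 3.

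How much would change the band? A ratio of 200 needs a PaO2 of just 120 mmHg and drops us to 2 points. At 180 mmHg we score 1, and at 240 we score 0. Could the oximeter be reading high? An error of two or three points, more likely with darker skin, could leave some patients below 120 mmHg, but an unwavering 100% makes a higher value more likely. And if this patient is typical of the 78, we are inflating scores in up to 16% of the cohort, which distorts the mortality table and can shift the AUC.

So we shouldn't report 10. The true total is most likely 9 or lower, and this patient probably belongs below the band, although oximetry cannot give the exact score. We should restrict the conversion to saturations of 80–97% and look for a qualifying reading, with its matching FiO2, within the scoring window. Failing that, we record 7 plus an indeterminate respiratory component, impute it by a prespecified rule, and repeat the AUC and table using only patients with measured gases.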